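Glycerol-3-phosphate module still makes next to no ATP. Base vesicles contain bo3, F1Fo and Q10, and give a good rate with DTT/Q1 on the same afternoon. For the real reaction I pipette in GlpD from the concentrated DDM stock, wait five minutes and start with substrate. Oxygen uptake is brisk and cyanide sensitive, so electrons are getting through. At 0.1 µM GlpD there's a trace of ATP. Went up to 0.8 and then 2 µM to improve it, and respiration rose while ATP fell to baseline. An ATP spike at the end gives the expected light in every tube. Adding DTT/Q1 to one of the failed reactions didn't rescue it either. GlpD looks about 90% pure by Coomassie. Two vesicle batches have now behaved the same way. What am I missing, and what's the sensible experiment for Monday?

My bet is that adding GlpD to finished vesicles is making them leak protons, probably through the DDM it carries, though insertion of the protein could also contribute. More enzyme brings more of both, so respiration rises while ATP falls. The failed DTT/Q1 rescue fits, and your spike clears the luciferase. Work out the carryover: a 1:50 dilution of 0.5% DDM gives about 0.2 mM, already around the CMC, and leaks begin well below solubilisation. Spin concentrators retain DDM micelles, so your stock may contain far more than its buffer recipe says.

On Monday, run DTT/Q1 ATP assays on base vesicles with no addition, GlpD at your three doses without glycerol-3-phosphate, detergent-free stock buffer, glycerol-3-phosphate alone, and DDM alone at 0.001, 0.003, 0.01 and 0.03%. Keep the five minute incubation. Concentrator flow-through is a poor control because it lacks the retained micelles. If GlpD and plausible amounts of DDM both kill synthesis, you have a strong case. ACMA quenching, if available, will confirm loss of the gradient.

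Try the fix alongside. Include GlpD in the original reconstitution with bo3 and F1Fo, before detergent removal, so the membrane seals with all three in place. Aim for 0.1 to 0.2 µM GlpD in the assay, and make a parallel batch without it. Test DTT/Q1 first, then glycerol-3-phosphate, counting only the ATP that an uncoupler abolishes.

To use your existing vesicles instead, add GlpD to them at around 5 to 10 mg/mL lipid for 30 minutes on ice. Mix gently with washed Bio-Beads SM-2, roughly 20 to 30 mg wet beads per mg detergent, estimating the detergent generously. Give them two one-hour rounds at 4 °C, then pellet at about 150,000 g for an hour and resuspend. Take base vesicles through the same treatment. Beads will also clear residual DDM from the new batch.

If they remain leaky, exchange GlpD into a readily removed detergent such as octyl glucoside, checking that activity survives. Leakiness despite thorough detergent removal would implicate the protein itself or a contaminant, so lower the loading and add a gel filtration step. If DTT/Q1 works but glycerol-3-phosphate remains weak, coupling is restored and you can usefully titrate GlpD and Q10 upwards in the reconstitution.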